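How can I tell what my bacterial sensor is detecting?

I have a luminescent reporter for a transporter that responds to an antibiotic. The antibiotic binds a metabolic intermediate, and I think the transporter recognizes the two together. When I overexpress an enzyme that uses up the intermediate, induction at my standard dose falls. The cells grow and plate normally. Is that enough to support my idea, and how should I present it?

For now, present it as inconclusive. Overexpressing such an enzyme can cost a reporter about half its output nonspecifically, even in perfectly viable cells.

Your idea makes a sharper prediction. When little of the target is occupied, the amount of complex is proportional to drug concentration times target concentration. Changing the target should therefore change the half-maximal dose (EC50), and only for drugs that bind that target. Here is how to test it.

First, make a strain that builds up the intermediate, for example by knocking out its main consumer. Raising the pool may give a cleaner effect than draining it. Use a pathway model, if available, to pick a change that spares adjacent intermediates.

Second, collect whole dose-response curves below inhibitory concentrations, up to saturation where possible. Measure light per OD once it first levels off. A zero-drug sample reveals whether the intermediate alone activates signaling.

Third, note the raw maxima before scaling every strain from its own floor to its own ceiling. Fit y = 100/(1 + (EC50/dose)^h), with slope h, once with a shared EC50 and once with separate ones. Calculate F = [(SS1 − SS2)/(df1 − df2)]/(SS2/df2), where SS and df are the residual sums of squares and degrees of freedom, 1 is the shared fit and 2 is the separate fit.

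Fourth, repeat with a drug that triggers your transporter through a different target, and with a related sensor. Don't substitute a catalytically dead enzyme, which would miss side effects of the catalysis itself.

Finally, complement the knockout and, if the transporter controls its own expression, retest it under an unrelated promoter.

A sideways shift with the same shape and unchanged controls supports target dependence, though it doesn't prove binding. Superimposable scaled curves with similarly weakened controls mean a general effect. Extreme depletion can also lower the maximum, so let the controls decide.

The support for this comes from one organism, and other labs report mixed outcomes. Check that your pool really changes, as some resist manipulation, and that signaling tracks transport before making any transport claim.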